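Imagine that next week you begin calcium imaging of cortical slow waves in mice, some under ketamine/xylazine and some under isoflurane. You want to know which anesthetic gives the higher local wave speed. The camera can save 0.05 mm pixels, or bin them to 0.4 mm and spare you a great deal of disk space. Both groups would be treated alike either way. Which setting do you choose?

Save the small pixels. Coarser sampling can reverse which anesthetic looks faster, even when you treat both groups alike. It can also make waves look more planar, so neat fronts prove nothing. The evidence is limited and the cause unsettled, and your finest estimate isn't necessarily your truest.

So bin afterward, step by step, from 0.05 to 0.4 mm. Each time, rescale your clustering, find the waves again, and take speed as one over the arrival-time gradient's magnitude. Plot both groups against spacing. If the order holds, report that range. If it flips, call it scale-dependent.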